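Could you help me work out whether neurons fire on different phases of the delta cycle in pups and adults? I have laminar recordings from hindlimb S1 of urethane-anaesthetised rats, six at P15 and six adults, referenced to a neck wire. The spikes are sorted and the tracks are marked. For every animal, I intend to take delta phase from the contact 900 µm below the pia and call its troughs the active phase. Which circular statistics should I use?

Change the phase channel before choosing statistics. At P14–16, delta reverses gradually around 750–900 µm, in layers IV–V, so your pup contact may give weak, unreliable or inverted phase. Adults reverse near 400 µm. Layer thicknesses are similar, but the pups' middle-layer synaptic currents are immature.

Plot each animal's 0.5–3 Hz power against depth and confirm opposite polarity across the minimum. Take phase well below it, from layer VI in pups (roughly 1,500–1,600 µm) and layer V in adults. Then compare each animal's circular mean firing phase between ages.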